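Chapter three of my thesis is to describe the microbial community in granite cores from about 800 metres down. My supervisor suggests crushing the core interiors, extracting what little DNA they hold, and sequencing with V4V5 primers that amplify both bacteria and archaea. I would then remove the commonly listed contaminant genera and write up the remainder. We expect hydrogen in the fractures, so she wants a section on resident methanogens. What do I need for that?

I should sequence extraction and no-template blanks, bands or not, with the cores' reagent lots and V4V5 primers, plus field blanks and drilling water. Methanogens appear in subsurface extraction blanks; my own hunch is laboratory contamination that bacteria-focused lists overlook. An unlisted genus survives filtering wherever it originated, so I'll compare exact variants and counts first. Variants recurring in cores and absent from all controls go in as probable residents. Any that are comparably represented in blanks, or lack proper controls, I'll write up as unresolved, hydrogen or no hydrogen.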